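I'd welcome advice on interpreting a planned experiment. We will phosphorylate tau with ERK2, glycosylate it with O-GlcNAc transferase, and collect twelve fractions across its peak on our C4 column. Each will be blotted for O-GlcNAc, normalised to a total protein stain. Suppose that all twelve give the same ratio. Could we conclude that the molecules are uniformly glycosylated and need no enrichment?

Unequal loading won't mislead you, because you are normalising to protein.

The weaker link is treating a failure to separate as evidence of sameness in a sample that also varies in another respect. Two populations, each smeared widely by that other variable, can overlap so thoroughly that every slice contains the same blend.

On C8, phosphorylated tau gives no detectable sugar enrichment despite being incompletely glycosylated, probably because its many phosphoforms provide the smear. I would suspect the same on C4. You could then call a preparation uniform when much of it lacks sugar.

Unphosphorylated tau does become enriched on C8, so run a small glycosylated sample without ERK2 on your column. Look by MALDI-TOF for a changing mean mass across the peak, at 203 Da per GlcNAc. If you find it, pool the best fractions, desalt and reglycosylate the rest, fractionate again, and phosphorylate the enriched pools last. You surrender only about a 1.4-fold stimulation of glycosylation, and ERK2 adds essentially as much phosphate as before.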